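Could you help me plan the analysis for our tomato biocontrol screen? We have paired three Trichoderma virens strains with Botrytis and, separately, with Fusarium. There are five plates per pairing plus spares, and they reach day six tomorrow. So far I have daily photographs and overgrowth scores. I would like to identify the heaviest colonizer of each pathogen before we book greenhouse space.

Base the choice on Trichoderma DNA per colony. Your scores can miss both thicker overgrowth and invasion along the agar under the pathogen.

Tomorrow, take photographs, record sporulation and cut vertical sections of the spares to look for buried growth. Then make the harvest your priority. Take everything within each pathogen's outline, right down to the agar, and leave the Trichoderma outside it. Plugs can miss uneven invasion.

Weigh, freeze and grind each harvest separately, and extract a weighed portion. Run absolute qPCR with Trichoderma-specific primers for a target present once per genome in all three strains. Include tenfold standards, pathogen-only controls and diluted extracts to detect inhibition, and aim for 90–110% efficiency.

Read copies per reaction from the standard curve and multiply by dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Compare log10 totals separately for each pathogen, with plates as replicates. A mean gap of d means a 10^d-fold difference.

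Spores and dead cells add to these totals, and you will still need the greenhouse to test disease control.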